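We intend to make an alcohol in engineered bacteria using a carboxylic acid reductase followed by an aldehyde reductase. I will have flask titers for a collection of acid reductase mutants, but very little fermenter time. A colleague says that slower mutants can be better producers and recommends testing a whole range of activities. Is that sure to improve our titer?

No, so make one small comparison before paying for the range. Your colleague is right about 1,5-pentanediol in Corynebacterium glutamicum. There, MAP1040 M296E has about 10% of wild-type efficiency and middling flask performance, yet delivers roughly 50% more product and twice the biomass in batch. The leading explanation is lower exposure to toxic aldehyde, ahead of relief from ATP and NADPH consumption. For your strain, including a slow mutant is inexpensive insurance.

Begin by listing mutants whose flask titers are indistinguishable from wild type. Do not strike any off for leaving acid, since that rule would reject M296E itself.

Find a slow one among them by measuring kcat/Km. Use 50–100 µg purified protein and 5–200 mM of your acid in 1 mL containing 100 mM HEPES at pH 7.5, 10 mM MgCl2, 0.5 mM ATP and 0.1 mM NADPH. Read NADPH consumption at 340 nm and 30 °C.

The step that matters most takes six batch runs: two of wild type, two of wild type behind a weaker promoter, and two of your slow mutant. Collect time courses of alcohol, acid, biomass and chemically trapped aldehyde. The promoter strain lowers activity without changing the protein, so a win by both altered strains points to activity as the thing to adjust.

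Any batch winner must then prove itself under feeding. In the pentanediol pathway, M296E paired with YqhD still stalls and builds up acid in fed-batch, and its margin shrinks. Changing that aldehyde reductase to GOX1801 removes the acid and approximately doubles the titer there.

Book the six runs now. Try the wider activity range if both low-activity strains win, and if neither does, stay with the faster enzyme and turn to your aldehyde reduction step.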